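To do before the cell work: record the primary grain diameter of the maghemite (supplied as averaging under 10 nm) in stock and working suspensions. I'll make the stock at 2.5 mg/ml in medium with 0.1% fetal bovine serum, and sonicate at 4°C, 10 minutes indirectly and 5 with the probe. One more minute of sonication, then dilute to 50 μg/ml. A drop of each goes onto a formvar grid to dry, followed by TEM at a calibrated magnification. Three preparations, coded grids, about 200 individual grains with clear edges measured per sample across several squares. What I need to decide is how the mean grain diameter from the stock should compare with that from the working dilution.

TEM contrast here comes from electron scattering by dense, crystalline iron oxide, and the measurement is the projected width of each grain. That width is set during synthesis. A fiftyfold dilution and an extra minute of cold sonication can change how grains cluster, but will not appreciably fracture, grow or dissolve crystals under 10 nm in near-neutral medium.

Drying could misrepresent the suspension, since it draws particles together and creates clumps. That would matter greatly for agglomerate or hydrodynamic size, but it leaves the diameter of each crystal intact. The more crowded stock grid may offer fewer clear edges, and selecting these could slightly favour some sizes. To create a real difference, however, grains would have to sort strongly by size between clumps and measurable areas, which is unlikely within one fine powder. The count is also adequate: assuming a spread of roughly 2 to 3 nm, 200 grains give a standard error of about 0.2 nm.

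Dried medium could also supply false particles or obscure real ones, especially in the dilution, where there is more salt and protein per grain. Salt generally forms much larger crystals or dendrites, and unstained protein gives a faint film, so neither closely resembles dark, compact maghemite grains. A grid of medium alone would show what this background looks like, and lattice spacings or diffraction could settle any doubtful objects.

The stock and working dilution should therefore give essentially the same mean primary grain diameter, presumably under 10 nm as supplied, and probably agreeing within a few tenths of a nanometre to about 1 nm. The plan is suitable as written. The grids may differ visibly in coverage and clumping, and the result should be recorded as primary grain diameter, without implying that the cells will encounter single grains.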